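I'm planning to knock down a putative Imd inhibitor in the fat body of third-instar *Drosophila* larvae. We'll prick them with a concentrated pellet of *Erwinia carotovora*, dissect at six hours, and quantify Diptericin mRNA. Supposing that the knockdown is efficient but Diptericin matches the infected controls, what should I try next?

I'd question the measurement before the gene, since you would be seeking extra output from a system under heavy load. Once a response has plateaued, releasing a brake adds little that you can see. Your pellet may take Diptericin to that point, leaving a true inhibitor looking inert.

Adults offer a precedent. Six hours after a large dose of *Providencia rettgeri*, Diptericins can overlook a missing Imd inhibitor that *Attacin D* picks up, probably owing to such a plateau. The evidence from different labs is mixed, and your larvae and bacterium may behave differently.

First measure *AttD* in the same cDNA. Then repeat with a diluted inoculum and a *pirk* knockdown alongside, which should exceed controls on any transcript worth trusting.

Even *AttD* can come under Toll control with some stimuli, and then miss a regulator that represses only Relish-driven transcription. So challenge *Relish* and *spätzle* mutant larvae too, and rely on a transcript whose induction vanishes without Relish but persists without Spätzle.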